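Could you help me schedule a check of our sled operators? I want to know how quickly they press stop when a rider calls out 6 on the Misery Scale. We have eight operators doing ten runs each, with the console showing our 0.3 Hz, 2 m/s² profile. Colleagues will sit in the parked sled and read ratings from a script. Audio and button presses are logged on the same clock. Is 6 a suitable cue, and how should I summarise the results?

Yes, use 6. That score becomes a concern when people are really being sickened by continuing motion, since mild nausea can turn into vomiting within seconds. Your riders are reading scripts in a parked sled, so there is no sickness to escalate and no need for an earlier cutoff or cleaning time.

Book the runs back to back, and vary when the cue comes so that operators cannot anticipate it. Subtract the onset of the spoken "six" from the time of the button press. Report each operator's median delay, longest delay, missed cues and premature stops.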